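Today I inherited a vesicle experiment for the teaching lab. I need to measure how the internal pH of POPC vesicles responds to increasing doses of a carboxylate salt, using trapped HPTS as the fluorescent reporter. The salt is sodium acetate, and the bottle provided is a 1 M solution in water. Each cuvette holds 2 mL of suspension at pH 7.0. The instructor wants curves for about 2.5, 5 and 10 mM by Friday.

Is there any reason not to use the bottle as supplied? Stock solvent matters for self-associating amphiphiles, some of which move chloride when added from DMSO but do nothing detectable from plain water. Even for those, the evidence is patchy and differs between assays, so I would start from DMSO and check the solvents side by side.

My salt is sodium acetate, though. It has no hydrophobic tail and does not form amphiphilic aggregates. It lowers the internal pH because the small fraction present as neutral acetic acid crosses the bilayer unaided and releases a proton inside. There is no aggregating transporter to deliver to the membrane, so water is the right solvent, and I will follow the normal procedure.

1. I will check that the stock is at the pH of the assay buffer and adjust it if necessary, so that adding it does not shift the external pH.

2. I will put 2 mL of vesicles, freed of external dye, in a stirred cuvette. For the baseline, I will record emission near 510 nm with excitation near 405 and 460 nm.

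3. I will calculate each addition as target concentration × sample volume / stock concentration. That gives 5, 10 and 20 µL, with dilution of 1% or less.

4. I will add each dose to a fresh sample from the same batch and record until the ratio settles. Acetic acid crosses quickly, so I will measure the size of the drop without trying to resolve its rate.

5. I will run equal volumes of 1 M sodium chloride to control for dilution, ionic strength and osmotic change.

6. I will convert the ratios to pH with a calibration curve, subtract the control response, and plot the mean of three runs against dose.

The handout will specify the 1 M aqueous stock, and I can start this afternoon.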